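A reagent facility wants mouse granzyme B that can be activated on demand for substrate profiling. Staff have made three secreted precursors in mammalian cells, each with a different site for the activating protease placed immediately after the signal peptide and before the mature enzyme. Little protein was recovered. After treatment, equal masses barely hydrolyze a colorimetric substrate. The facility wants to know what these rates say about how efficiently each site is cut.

Reading these rates as cleavage efficiencies could condemn a good site. To see why, let m be protein mass, f the activatable fraction, c(t) the fraction of that correctly cut by time t, and k the activity per milligram of active enzyme. At saturating substrate, after background subtraction:

Rate = m × f × c(t) × k.

Dividing by mass leaves f × c(t) × k. Correct cleavage always releases the same enzyme, so k is shared, but a small f remains indistinguishable from poor cutting. The scaffold may also affect c(t) through site presentation.

Trypsinogen's acidic enterokinase propeptide can raise expression and make the difference between undetectable and useful granzyme B activity. Therefore, build signal peptide, acidic propeptide, candidate site and mature enzyme, with the cut exposing the exact mature N-terminus. Compare sites in that scaffold, keeping enterokinase out. Follow treated and untreated samples for at least a day, then divide activated Vmax by untreated Vmax.

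The mechanism is unmeasured and the evidence is narrow, so run identically tagged versions lacking the segment alongside, recording yield and activity per milligram separately.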